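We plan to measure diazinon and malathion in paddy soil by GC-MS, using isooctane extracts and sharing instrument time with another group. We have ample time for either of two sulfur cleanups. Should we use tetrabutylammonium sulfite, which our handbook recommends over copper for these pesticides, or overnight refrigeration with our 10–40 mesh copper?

You needn't worry about the overnight wait, given your ample time. Do ask what the handbook's advice was based on, because guidance carries its original conditions with it. Protease-site changes tolerated in a tube can nearly abolish cutting inside cells, probably because access is already restricted. The copper warning comes from fine powder, which probably does more damage through its greater surface. Applied to your granules, it would steer you into unnecessary work.

Choose the granules. Properly prepared, they preserve about 80–90% of both pesticides in solvent and are at least as mild as sulfite overall. Use concentrated hydrochloric acid, followed by three rinses each of water, methanol and dichloromethane. Add copper until fresh portions stay bright, then refrigerate. Soil extracts are less certain, so verify spike recovery and sulfur removal first.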